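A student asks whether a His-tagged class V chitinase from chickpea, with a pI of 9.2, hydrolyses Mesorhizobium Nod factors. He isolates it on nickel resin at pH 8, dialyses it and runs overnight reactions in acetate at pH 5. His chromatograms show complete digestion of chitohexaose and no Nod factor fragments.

**Has he shown that the enzyme cannot cleave Nod factors?**

He has not. Routine preparation and an acidic assay can leave chitin hydrolysis visible while concealing Nod factor hydrolysis. Instability near the pI and unsuitable reaction pH are both plausible explanations.

**How should he repeat the experiment?**

He should lyse cold at pH 7.5 and elute at that pH with 600 mM imidazole. The eluate immediately receives its own volume of glycerol, plus 500 mM sodium acetate, pH 4.0, until it reaches pH 7.0. Without dialysis or storage, he dilutes the enzyme to 0.25 µg/mL, which also dilutes the imidazole. The reaction contains 25 mM potassium phosphate at pH 7.0, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. After 12 hours at 37 °C, he compares butanol extracts with empty-vector controls by HPLC and confirms fragments by mass spectrometry.

**Would another blank result settle the matter?**

It would not, since the recipe rests on a single enzyme. He should next compare pH 5, 6 and 7, increase the enzyme while matching imidazole in controls, and offer different Nod factors.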